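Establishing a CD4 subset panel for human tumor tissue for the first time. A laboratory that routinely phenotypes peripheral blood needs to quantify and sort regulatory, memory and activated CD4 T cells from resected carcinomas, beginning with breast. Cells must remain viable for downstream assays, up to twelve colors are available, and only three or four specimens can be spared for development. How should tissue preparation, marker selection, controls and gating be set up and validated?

Adapt your blood panel, checking epitope survival first by digesting PBMCs alongside untreated cells. Mince fresh tumor and digest for 30 to 45 minutes at 37°C in 1 mg/mL collagenase IV with 50 µg/mL DNase, avoiding dispase.

After Fc blocking, stain for viability, CD45, CD3, CD4, CD8, CD25, CD127, CD45RA, CCR7, CD39, PD-1 and HLA-DR, giving CD25 and CD127 bright dyes.

Gate live CD45+ CD3+ CD4+ CD8 negative singlets, then separate CD25 high, CD127 low Tregs, CD25 negative conventional cells and CD25+ CD127+ cells. The last are mostly conventional in blood but can be Treg-like in breast tumors, so count and sort them separately. Among conventional cells, score memory by CD45RA/CCR7 and activation by HLA-DR/PD-1. Activated cells can mimic Tregs, so compare FOXP3, CTLA-4 and CCR8 across all three gates in a fixed aliquot, rechecking for each cancer type.

Titrate on resting and stimulated PBMCs. Use one tumor for digestion, one for FMOs and gates, and the rest for trial sorts (100 µm nozzle), checking purity, viability and downstream function against matched blood.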